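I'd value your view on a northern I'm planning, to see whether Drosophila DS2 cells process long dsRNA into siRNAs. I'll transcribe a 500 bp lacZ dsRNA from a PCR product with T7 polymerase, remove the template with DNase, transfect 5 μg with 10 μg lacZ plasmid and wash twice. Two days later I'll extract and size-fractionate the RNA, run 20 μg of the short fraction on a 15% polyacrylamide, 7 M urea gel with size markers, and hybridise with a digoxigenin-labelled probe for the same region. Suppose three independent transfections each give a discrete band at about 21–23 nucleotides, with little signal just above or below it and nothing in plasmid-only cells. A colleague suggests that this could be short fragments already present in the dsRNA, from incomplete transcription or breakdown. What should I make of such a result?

Let's draw what each explanation would put on the gel. T7 polymerase does make abortive transcripts, but these are mostly shorter than about a dozen nucleotides, while prematurely terminated products span many lengths. Chemical breakdown and ordinary nucleases would likewise give us a smear or a broad ladder. Dicer measures its cuts, so it concentrates products at about 21–23 nucleotides.

For your colleague's explanation to work, we would need contaminating fragments concentrated at just that size, and abundant enough to detect after washing and two days of culture. Some short material may well be in the preparation, but nothing in its synthesis favours that length. We could imagine cells selectively protecting 22-mers from a smear, but those would be a small slice of a minor contaminant, competing with micrograms of good Dicer substrate.

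Could our size fractionation carve a band out of a smear? The usual methods are much too coarse, retaining RNAs up to roughly 200 nucleotides, so we should still see signal at 25, 30 and 40. The blank plasmid-only lane also argues against the probe recognising an endogenous small RNA or routine breakdown of lacZ message.

We should therefore read the result as good evidence that the cells process the long dsRNA into siRNAs. Running some untransfected dsRNA on the same blot would answer your colleague directly, and we would expect signal near the top, perhaps with a faint smear, but no discrete 21–23 nucleotide band.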